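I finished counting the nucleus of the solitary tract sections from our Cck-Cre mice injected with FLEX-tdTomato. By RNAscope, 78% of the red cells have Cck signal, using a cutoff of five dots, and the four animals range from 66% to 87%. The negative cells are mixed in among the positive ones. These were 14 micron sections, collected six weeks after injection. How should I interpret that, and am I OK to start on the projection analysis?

Yes, go ahead with the projection analysis. A 78% match is reasonable for a Cre line checked by RNAscope, and probably underestimates specificity. Describe the population as Cck-Cre neurons, and report the cutoff and each animal's value.

The negative cells have three plausible explanations, likeliest first:

1. They express Cck but fall below your cutoff. A 14 micron section contains only part of many neurons, and a low expresser can easily show fewer than five dots. Rescore a subset using only cells with a clear DAPI nucleus, and compare cutoffs of three, five and ten dots against your negative control probe. If many negatives have two to four dots over a clean background, detection explains much of the gap.
2. Their Cck expression has fallen since recombination. The reporter stays on permanently, whereas RNAscope captures one moment six weeks later. With an adult injection, this reflects adult Cre activity, so developmental expression isn't the concern it would be with a reporter cross.
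3. Some expression is independent of Cre. This is more likely at high titer or with antibody amplification, and tends to give dim cells. The test is the same virus, dose and survival time in two Cre-negative littermates. If they show appreciable labeling, dilute the virus or change the batch for future injections.

The intermingling fits the first two explanations and argues against a separate off-target population next door, though it doesn't exclude leak. I'd do the rescoring now, and check the positive control probe in the 66% animal, since poorer RNA preservation could explain its lower score. If you lack the Cre-negative controls, inject them while you analyze, and inspect their target regions too.

For the projections, injection spread matters more than this percentage, so note any red cell bodies in the area postrema or adjacent medulla. Keep all four animals and put most trust in the dense targets they share. Leak could add a few axons in every animal, and cell body counts can't tell you which ones. Co-stain a spare series through the targets for CCK, especially sparse or unexpected ones, and look for signal within the red fibers through successive confocal planes. Axonal peptide can stain weakly, so report negative fibers as unconfirmed. A faint projection that stays unconfirmed, or is found mainly in the least specific animal, deserves retrograde tracing plus Cck RNAscope before you claim it.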